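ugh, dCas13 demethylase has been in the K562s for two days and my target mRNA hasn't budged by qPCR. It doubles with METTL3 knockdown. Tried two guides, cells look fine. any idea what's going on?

You may not be removing the m6A, and expression qPCR can't tell you. Run SELECT or MeRIP-qPCR against a non-targeting guide, with METTL3 knockdown RNA as the positive control.

1. If methylation is unchanged, suspect delivery first, since K562s lipofect poorly. Nucleofect or transduce, then sort or select. If delivery is good, tile more guides over and around the site.
2. If methylation drops, it may just be early. Check again at 72 to 96 hours, and look for a longer half-life with actinomycin D (5 µg/mL, 0 to 6 hours).
3. If it drops but stability never changes, other sites may be enough to drive decay, so pool guides against them. The METTL3 effect could also be indirect, which a rise in pre-mRNA would suggest.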